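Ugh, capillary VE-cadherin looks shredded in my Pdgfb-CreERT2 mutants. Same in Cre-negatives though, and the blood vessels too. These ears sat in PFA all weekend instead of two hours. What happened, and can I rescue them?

That's almost certainly overfixation, given that controls and blood vessels look the same. A weekend in PFA masks VE-cadherin epitopes, making continuous junctions look broken.

Rescue is hit and miss. Try a spare control piece in 10 mM citrate, pH 6, or Tris-EDTA, pH 9, at about 70°C for 30 to 60 minutes. Permeabilise overnight in 0.3% Triton, block, and give it two or three nights at 4°C in primary, ideally a polyclonal. If blood vessel junctions come back as continuous lines, treat all the ears identically.

Otherwise, use them for vessel width and branching with LYVE1, which usually survives better. I'd score buttons on fresh ears regardless, since patchy staining can mimic them. Fix for your usual two hours, then leave them in PBS with azide at 4°C over the weekend.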